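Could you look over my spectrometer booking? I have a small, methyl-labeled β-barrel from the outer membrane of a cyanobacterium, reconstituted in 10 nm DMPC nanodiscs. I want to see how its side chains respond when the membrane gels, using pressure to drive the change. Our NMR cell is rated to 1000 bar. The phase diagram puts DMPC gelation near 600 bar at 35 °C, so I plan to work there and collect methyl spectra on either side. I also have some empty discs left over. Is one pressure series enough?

Your barrel shares a 10 nm disc with only about four shells of lipid, so much of that lipid feels its presence. Even one small protein can delay gelation by about 600–650 bar, much like warming by 10 °C. At 35 °C, you would probably reach the cell's limit with the discs still mostly fluid.

1. Estimate the midpoint as P ≈ s(T − Tm) + ΔP. Use a slope s of 60 bar/°C, a protein-free melting temperature Tm of 25 °C and a protein offset ΔP of 600–650 bar. Your current plan gives 1200–1250 bar.

2. Move to about 25 °C. Loaded discs should still start fluid, and the predicted midpoint falls to 600–650 bar. This is the change that matters most.

3. Measure your own offset. Record one-dimensional proton spectra of loaded and empty discs about every 100 bar, equilibrating for 15 minutes per step, and find each sigmoidal inflection in acyl-chain intensity. Cool if the signals stay strong without an inflection, and warm if they start weak.

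4. Confirm that the inflection moves to higher pressure on warming and disappears with a low-melting unsaturated analog of DMPC. A smooth decline alone does not establish gelation.

5. Assign phases from the loaded curve. Above the transition, report gelled outer lipids and a probably fluid-like layer around the barrel. The idea that the inner two shells stay disordered comes from simulations without a scaffold, and NMR averages over all the lipids.

6. Read your methyl spectra against that curve. Lipid-facing methyls may broaden, while interior ones may gain a second, slowly exchanging peak. Look for population transfer before blaming relaxation for lost intensity.

The starting numbers rest on one protein, lipid and disc size, and should not be extrapolated beyond 25–35 °C. Your offset could differ even in sign, so finish step 3 before starting long acquisitions.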